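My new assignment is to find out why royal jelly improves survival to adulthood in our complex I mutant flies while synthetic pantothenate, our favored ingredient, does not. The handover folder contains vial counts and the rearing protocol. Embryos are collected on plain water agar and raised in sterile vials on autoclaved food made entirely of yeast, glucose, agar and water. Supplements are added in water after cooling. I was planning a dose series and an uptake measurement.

Could anything in the base food be hiding a benefit? That would concern me if these flies were exposed to nipagin, which can harm mitochondria and may cancel a purified supplement's effect while the natural source still rescues. The evidence is narrow, but it would justify running mutants and healthy controls with and without the preservative. Here the collection agar is plain, and the food is just yeast, glucose, agar and water. I have no such additive to omit, so my original plan stands.

I will verify the pantothenate stock and work out how much the royal jelly adds beyond what the yeast supplies. Then I will test doses around that amount, with unsupplemented and royal jelly groups alongside. Healthy flies will get the same diets to reveal toxicity. I will calculate survival gains over unsupplemented food, treating vials as replicates, and measure tissue pantothenate.

Poor uptake would send me toward a different formulation. Good uptake without rescue would send me toward combinations or other fractions of the jelly.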